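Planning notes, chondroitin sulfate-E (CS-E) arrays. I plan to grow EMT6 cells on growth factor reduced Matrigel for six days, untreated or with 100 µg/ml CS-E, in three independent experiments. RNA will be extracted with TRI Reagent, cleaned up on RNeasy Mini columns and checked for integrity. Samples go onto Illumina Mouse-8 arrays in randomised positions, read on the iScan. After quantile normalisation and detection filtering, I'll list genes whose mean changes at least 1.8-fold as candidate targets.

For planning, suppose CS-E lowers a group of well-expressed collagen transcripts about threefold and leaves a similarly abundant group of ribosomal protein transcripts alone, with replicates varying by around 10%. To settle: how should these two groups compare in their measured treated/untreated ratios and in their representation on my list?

Standard RNA extraction and labelling assume that RNA is the main polyanion in the sample. These cultures also contain Matrigel and, in one arm, a highly sulfated polysaccharide that could follow RNA into the aqueous phase and inhibit labelling enzymes, much as heparin does. However, most CS-E leaves with the medium, and the silica cleanup should reduce the remainder. Residual inhibition would mainly lower overall cRNA yield, which equal loading and normalisation largely absorb. To erase or mimic the proposed pattern, it would have to bias one transcript group about threefold relative to another of similar abundance. That is unlikely, and serious inhibition would show in the labelling yields.

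Quantile normalisation assumes broadly similar expression distributions, while ratio measurement assumes signals between background and saturation. A change in one group of collagens barely disturbs a distribution of thousands of probes, and well-expressed transcripts should sit clear of background. Bead arrays do compress ratios somewhat, especially for the very brightest probes, but a threefold change would have to lose nearly half its size on the log scale to miss the cutoff. That could affect an occasional probe, but is unlikely across the group.

Noise is smaller still. With 10% variation and three replicates per arm, the ratio has a standard error of roughly 8%, putting a 1.8-fold change about seven standard errors from no change. Cross-hybridisation could dilute an individual collagen signal, but each probe is compared with itself, so fixed affinity differences cancel. Randomised positions guard against systematic slide effects.

The collagen transcripts should therefore give treated/untreated ratios near 0.33, perhaps roughly 0.4 to 0.5 with compression, and most or all should appear on the list as downregulated. The ribosomal protein transcripts should give ratios near 1, mostly between 0.85 and 1.2, and be essentially absent from it.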